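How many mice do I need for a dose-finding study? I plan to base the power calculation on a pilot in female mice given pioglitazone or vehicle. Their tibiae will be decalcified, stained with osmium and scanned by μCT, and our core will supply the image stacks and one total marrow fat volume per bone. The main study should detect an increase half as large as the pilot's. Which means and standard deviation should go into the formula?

Use those from bones whose cortex is intact, which means opening the stacks before the spreadsheet. Tibiae prepared this way sometimes rupture in the proximal shaft, and those bones read low for proximal and total fat. Even a strong drug effect can fail to show in them. Averaging everything could therefore distort both your expected difference and your standard deviation. Distal fat shows no detectable loss, so a beautifully stained lower shaft does not clear a bone.

1. Have someone hide the group labels. Set the contrast for the faint cortex and, before segmenting, go through each bone's proximal cross-sections. Call it ruptured only if the wall is broken. Vascular canals and sparse stain do not count. Do this however the bones were handled.
2. Count ruptures by treatment, batch, storage and transport, since uneven rates can skew the comparison.
3. Ask the core for separate volumes above and below the tibia-fibula junction.
4. In each region, compare ruptured with intact bones of the same treatment and, where possible, the same batch. Include the vehicle mice, because the loss is established only in females with drug-expanded fat.
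5. Calculate proximal and total results from intact bones, and show the all-bone results alongside. Keep distal values from ruptured bones if step 4 supports it, and state n for each region.

For two groups, 80% power and a two-sided 5% test, you need roughly n = 16 × s²/d² per group. Here s is the pooled within-group standard deviation of the intact bones, and d is half their treatment difference. Because d is squared, underestimating it by half would quadruple your answer. Remember that n counts usable tibiae, at one per mouse.

If a pilot group has no intact bones, its totals are probably too low, so do not size the study on them. Otherwise, put the intact-bone figures into the formula.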